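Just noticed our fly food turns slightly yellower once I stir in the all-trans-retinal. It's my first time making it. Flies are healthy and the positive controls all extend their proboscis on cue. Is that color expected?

Yes, that's expected. All-trans-retinal is yellow, so it tints the food, and your healthy flies and responding controls show that the batch works. The color is also a handy mixing check, since an even tint without streaks means it's well distributed.

To keep batches consistent, add the retinal once the food has cooled but is still pourable, wrap the vials in foil, refrigerate them and use them within a week or two. Keep the stock in small, dark aliquots at -20 °C, because light, heat and air degrade it. Old food can still look yellow, so rely on your positive controls to judge potency.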